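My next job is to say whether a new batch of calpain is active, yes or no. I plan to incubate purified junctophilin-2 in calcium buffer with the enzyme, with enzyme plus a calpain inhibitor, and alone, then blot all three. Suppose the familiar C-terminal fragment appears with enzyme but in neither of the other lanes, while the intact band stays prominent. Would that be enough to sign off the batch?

Junctophilin-2 on a blot makes me pause, because its digests can look quite different depending on the antibody. Some antibodies show certain forms strongly and others weakly, even though every one of those forms carries the complete epitope. That would matter if I wanted percent cleavage, the most abundant product, or proof that some fragment never forms. For those claims I would first compare the blot with a Coomassie gel of the same digest, dividing each stained band by its sequence mass.

Here, though, I only have to say whether the enzyme cuts, and the evidence would be a band that is present. However generously or poorly the antibody reports that fragment, the fragment has to be there to be reported. I would also be comparing one form with itself across lanes. The empty positions in the controls mean something, because the enzyme lane shows that this antibody detects this product on this membrane. The prominent intact band doesn't alter the answer, as I am taking no ratio against it.

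So the usual procedure will do. I will split one substrate mixture into three tubes, keeping calcium and inhibitor solvent the same in each. One gets the new calpain, one gets the same amount of calpain premixed with inhibitor, and one gets buffer. I will incubate them together, stop them by heating in SDS sample buffer, and load equal volumes beside a size marker. After transfer and probing, I will look for the fragment at its usual position in a single exposure covering all three lanes.

The substrate-only lane tells me whether the fragment came with the stock, and the inhibitor lane ties its appearance to the enzyme's activity. Neither judgement needs a stained dilution series or response factors. If the fragment turns up with enzyme and in neither control, I will record the batch as active and release it for use.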